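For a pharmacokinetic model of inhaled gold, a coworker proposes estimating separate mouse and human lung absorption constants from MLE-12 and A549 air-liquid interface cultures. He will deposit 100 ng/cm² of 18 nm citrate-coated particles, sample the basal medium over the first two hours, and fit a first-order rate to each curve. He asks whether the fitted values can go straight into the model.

Those constants could reflect the liquid covering the cells. MLE-12 can carry about 70 µm, A549 under 10 µm, and primary alveolar cells about 5–15 µm. Deeper liquid dilutes the dose and lengthens its path, which is the probable, though unconfirmed, reason MLE-12 lags early yet catches up by 24 hours.

He should pipette about ten spare inserts per line before dosing, taking 1 µL/cm² as 10 µm. If depths differ, he should test whether topping up A549 to match slows its two-hour transport. Until that is settled, he should keep the apparent species difference out of the model.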